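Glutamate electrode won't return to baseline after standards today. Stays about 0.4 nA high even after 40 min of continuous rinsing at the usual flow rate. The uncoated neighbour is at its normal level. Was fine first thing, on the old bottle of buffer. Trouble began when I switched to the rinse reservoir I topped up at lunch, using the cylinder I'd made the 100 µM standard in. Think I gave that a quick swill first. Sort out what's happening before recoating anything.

I've most likely put glutamate in the rinse buffer, and the electrode is correctly reporting it. The trouble started with the top-up from that cylinder, and rinsing can't clear something that's in the rinse itself. The normal uncoated neighbour fits too, since it can't see glutamate but should respond to an electroactive contaminant or a shared electrical problem.

Dividing 0.4 nA by this morning's sensitivity gives the apparent concentration. For scale, 0.1 mL of leftover 100 µM standard in 100 mL makes 0.1 µM. If the answer implies several millilitres of carryover, the swilled cylinder alone can't explain it, and I should suspect concentrated stock or a leaking standard line.

The quickest test is to go back to the old bottle, or fresh buffer made in clean glassware, using a clean reservoir and the same flow and temperature. I'll rinse the outside of the inlet tube so it doesn't carry anything across, and save some suspect buffer. If the current falls within the usual washout time, then rises by 0.4 nA on the suspect buffer, that settles it. I can then discard that batch, wash the reservoir and cylinder thoroughly with deionised water, and flush the line.

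If it stays high on clean buffer, the next suspect is standard seeping from a valve or dead leg. I'll disconnect the standard line and feed buffer directly to the cell. If that fails too, I'll try the electrode in a beaker of fresh buffer, if it can be removed, or replace the inlet tubing. Only an offset that survives this points to the coating, and even then a stable baseline with normal sensitivity is usable. Recoating can wait unless it drifts, gets noisy or loses response.

Once the baseline is back, I'll rerun the standards and flag everything since lunch, since the zero was wrong and any standards diluted in that buffer are high. From now on, one labelled cylinder is for buffer only.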